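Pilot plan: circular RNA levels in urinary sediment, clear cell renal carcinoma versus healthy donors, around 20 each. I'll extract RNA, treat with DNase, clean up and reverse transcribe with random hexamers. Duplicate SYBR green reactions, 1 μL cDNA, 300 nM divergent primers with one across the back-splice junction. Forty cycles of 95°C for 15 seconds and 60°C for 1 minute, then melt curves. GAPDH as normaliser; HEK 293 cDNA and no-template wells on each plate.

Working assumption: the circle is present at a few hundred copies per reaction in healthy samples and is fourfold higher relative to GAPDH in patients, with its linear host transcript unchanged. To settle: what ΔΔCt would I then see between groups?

The expected value follows from tracing the circle from sediment to Ct. Losses during pelleting, extraction and clean-up largely cancel when they affect the circle and GAPDH in similar proportions across groups. Random hexamers can prime a circle despite its lack of a poly(A) tail. Reverse transcription may run around it repeatedly and inflate junction copies, but that factor should be similar in both groups.

SYBR green could also report primer dimers or misprimed linear transcripts, and a constant background would compress the difference. Background equal to the healthy signal would turn fourfold into 2.5-fold, giving about −1.3 cycles, whereas 10% background would still give about −1.9. Substantial background is unlikely here. Divergent primers face away from each other on linear cDNA, the junction primer adds specificity, and DNase removes genomic template. A few hundred copies should appear at roughly Ct 28 to 32, generally well ahead of dimers from reasonable primers at 300 nM. The melt curves and no-template wells should expose any appreciable contribution, and sequencing the product once would confirm the junction.

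GAPDH could itself vary with the sediment's mix of urothelial, squamous, blood and tumour cells, or with RNA degradation. That matters when interpreting the cause of a difference, but the assumed fourfold increase is already relative to GAPDH, so it does not change this calculation.

The expected ΔΔCt is therefore about −2 cycles, calculated as mean patient ΔCt minus mean healthy ΔCt, where ΔCt is the circle's Ct minus that of GAPDH. This gives 2^(−ΔΔCt) of about 4. It assumes near-doubling each cycle; at 90% efficiency for both assays, the shift would be about −2.2. The unchanged linear host transcript should not dilute the result.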